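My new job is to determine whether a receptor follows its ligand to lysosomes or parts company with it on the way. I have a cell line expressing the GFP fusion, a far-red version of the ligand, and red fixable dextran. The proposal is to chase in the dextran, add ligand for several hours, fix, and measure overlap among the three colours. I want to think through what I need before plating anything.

A green spot appears only if receptor reaches the compartment, its tag survives, and the tag can fluoresce. I also see only the compartments my marker selects. A blank lysosome therefore proves neither recycling nor degradation.

This matters in practice. Tail-tagged FcRn-EGFP in fixed HMEC-1 cells, after six hours of antibody ligand, can be undetectable in ligand-filled dextran lysosomes even in neutral buffer. With permeabilization and LAMP-1 staining, it shows up alongside the ligand. Acid persisting after fixation is one candidate explanation. Another is that dextran picks out mature lysosomes, where GFP may be digested, while LAMP-1 takes in late endosomes too. I don't know whether my receptor behaves like FcRn, so I'll allow for it.

My main preparation will be the one that has succeeded there, although saponin itself hasn't been shown to be the deciding ingredient. At room temperature, I'll fix with 3.4% paraformaldehyde for 15 minutes and permeabilize with 0.25 mg/mL saponin in neutral PBS for 20. Next comes anti-LAMP-1 at 10 μg/mL, then fluorescent secondary in 0.25 mg/mL saponin, then imaging in neutral buffer. I need no-ligand and untransfected coverslips. My label must read "late endosomes/lysosomes", as LAMP-1 can't separate them.

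What if the claim has to be about lysosomes proper? Then I'll load dextran and ligand, fix, and revisit the same doubly labelled lysosomes before and after saponin, with matched settings and background subtracted. No-saponin and untransfected controls get identical loading. If green increases beyond both, something was masking it, not necessarily acid, and I'll score delivery only after permeabilizing. If it stays flat, digestion and recycling both remain open, and I'll try earlier time points or lysosomal protease inhibitors, again with saponin.

I'll order the LAMP-1 antibody today and plate enough cells for both preparations.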